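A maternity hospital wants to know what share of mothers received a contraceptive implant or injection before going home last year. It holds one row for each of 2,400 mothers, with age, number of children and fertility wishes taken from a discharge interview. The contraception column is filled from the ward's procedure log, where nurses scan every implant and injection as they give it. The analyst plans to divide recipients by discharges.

Start with how a user becomes a record. Let p be the true share and r the probability that a user is recorded. Without false entries, the expected observed share is rp, leaving (1 − r)p uncounted.

When women answer an open question about avoiding pregnancy, r is the chance of volunteering the method. Naming each method changes it to r′, multiplying reported use by r′/r. Even for implants and injectables, that ratio can approach two in some places. Modern gains can therefore rival traditional gains when every method counts. They tend to exceed them when only each woman's most effective method counts, since withdrawal added to an implant changes nothing. Findings are mixed, so check any such survey by piloting prompts and comparing answers before and after.

Here, however, the record is created by a nurse's scan. Nobody has to volunteer anything, so r is essentially one and the uncounted term vanishes.

The planned estimate is therefore right. Count the mothers with either entry, counting each once, and divide by 2,400. Report this as provision before discharge.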